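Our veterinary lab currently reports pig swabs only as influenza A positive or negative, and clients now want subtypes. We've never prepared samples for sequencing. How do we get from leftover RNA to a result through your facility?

The usual route is to send us frozen RNA for amplification of all eight influenza segments in one RT-PCR, followed by library preparation, sequencing and analysis. Contact us before the first batch to confirm price, turnaround and whether we can run the RT-PCR or need amplicons from you.

Choose the strongest one or two positives per outbreak. Samples with Ct values below 25 usually give whole genomes, those at 25 to 30 often give a subtype, and weaker ones frequently fail. Individual swabs are best because pools can mix strains.

Put about 20 µl of each RNA in a labelled, nuclease-free tube, store at minus 80 °C and ship on dry ice early in the week. Include a sheet listing sample ID, Ct, collection date, extraction method and any recent live vaccination. If the RNA has been repeatedly thawed, re-extract from the original sample.

The assembled HA and NA sequences are compared with swine references to give a subtype, such as H1N2, and a clade, which helps with vaccine selection. Report failures as influenza A positive, subtype undetermined. I'd start with six to eight strong positives as a pilot.

If clients only want subtypes, multiplex subtyping RT-qPCR in your own lab is quicker and cheaper. Choose an assay matched to your region's swine strains, and sequence anything it cannot type. If you use Sanger sequencing for those, pool one HA primer pair per local swine lineage, each spanning about 200 bases across the cleavage site. Universal primers for that site can miss even strong swine positives, probably through mismatches. Check the pool on a known positive of each lineage first.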